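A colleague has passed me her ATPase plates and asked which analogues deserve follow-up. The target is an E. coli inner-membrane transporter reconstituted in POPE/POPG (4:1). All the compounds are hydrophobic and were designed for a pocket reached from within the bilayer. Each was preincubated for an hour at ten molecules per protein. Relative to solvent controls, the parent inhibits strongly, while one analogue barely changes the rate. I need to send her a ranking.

A hasty ranking can mislabel a good inhibitor as weak when the lipids mask its effect. That is a risk for membrane-entering compounds in short, saturated mixtures such as DMPC/DMPA, which may demand tens of times more drug. But her vesicles are POPE/POPG, already a reasonable match for this protein's native membrane, and the parent works at the chosen dose. I have no reason to change lipids. I will subtract blanks, divide each rate by the solvent control, check that replicates agree, and rank that analogue as weak at this dose.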